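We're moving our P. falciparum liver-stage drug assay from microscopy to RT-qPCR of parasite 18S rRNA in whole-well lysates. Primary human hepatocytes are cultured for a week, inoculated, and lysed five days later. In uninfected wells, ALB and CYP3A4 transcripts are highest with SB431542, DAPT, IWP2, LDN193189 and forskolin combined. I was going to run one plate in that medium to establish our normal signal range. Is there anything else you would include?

That single plate could record a weak signal as normal and leave you blaming the donor or the PCR. Your cocktail preserves liver transcripts, yet probably yields fewer, smaller schizonts than B27 medium alone. Three of its ingredients help individually, but the full mixture loses their advantage, whichever instrument reads the wells.

Include serum-free Williams' E plus B27, then that base with just IWP2 (0.5 µM), just SB431542 (10 µM), just DAPT (5 µM), or all five compounds. Use a common donor and sporozoite batch. Feed daily from the day after plating, resuming the same treatments after the three-hour inoculation.

Rank the media by parasite 18S copies per well over at least three independent runs. Accept a combination only if it outperforms both the base and its strongest component.

Because lysates merge number with size, stain parallel wells for HSP70 and count host nuclei too. The evidence against the cocktail comes mainly from day-five imaging of one strain, so let these plates tell you how large your penalty is.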